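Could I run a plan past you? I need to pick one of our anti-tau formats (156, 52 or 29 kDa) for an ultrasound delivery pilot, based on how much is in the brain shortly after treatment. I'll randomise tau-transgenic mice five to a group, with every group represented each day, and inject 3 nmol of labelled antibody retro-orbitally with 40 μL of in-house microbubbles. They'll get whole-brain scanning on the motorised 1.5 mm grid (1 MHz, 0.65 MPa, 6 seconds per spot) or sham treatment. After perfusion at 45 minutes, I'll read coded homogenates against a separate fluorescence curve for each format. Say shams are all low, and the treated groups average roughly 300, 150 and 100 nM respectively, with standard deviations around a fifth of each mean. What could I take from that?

Let's start with what else could give us 300, 150 and 100 nM. Barrier opening varies with skull, injection and bubble quality, particularly with in-house bubbles, so one group might simply have been opened more. To erase the lead, though, we would need about twice the opening effect in the 156 kDa group. We have randomised mice, every group on each day, fixed acoustic settings and many spots averaged across each brain. Animal-to-animal variation is already included in the 20% scatter, which gives standard errors of roughly 27, 13 and 9 nM. A twofold chance imbalance is very unlikely.

Next, we might be counting antibody left in vessels, which would favour the longest-circulating format. Roughly, 3 nmol in 2 mL of blood gives at most 1,500 nM, and blood occupies a few percent of the brain. Even without perfusion, that contributes only tens of nanomolar, well short of the 150 nM gap. Perfusion and the low shams make it smaller still as a concern.

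The ranking also makes physical sense. The smaller formats may cross more readily, but the kidneys clear them faster, while the largest stays in circulation and keeps entering the opened barrier.

So we can take the 156 kDa format into the pilot. At equal molar dose, it gives about twice the brain concentration of the 52 kDa format and three times that of the 29 kDa format at 45 minutes. That answers our selection question about total delivery, while neuronal entry and tau engagement remain separate measurements.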